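Ten minutes in acidified water can take about 40% off the volume of a formaldehyde-fixed nucleus. Microscopists use acid to make DNA dyes flash, but adding it abruptly shortens the distances they hope to measure. The reason is unknown.

Isolated nerve terminals err the other way. Formaldehyde clumps them in suspension, probably because its reversible reactions keep linking neighbours, and they appear too large. In both cases, a preparation supplies dimensions that are easily credited to nature.

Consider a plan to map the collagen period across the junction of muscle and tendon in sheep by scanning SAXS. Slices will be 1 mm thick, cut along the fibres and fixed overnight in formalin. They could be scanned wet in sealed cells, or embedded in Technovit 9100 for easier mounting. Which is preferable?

The second route puts more chemistry between the living structure and its measurement, and each treatment can rearrange what it should preserve. The collagen repeat is exposed just as nuclear volume and terminal size are, although no common mechanism is established. Here the measurement might be lost altogether, making tendon seem devoid of ordered collagen. A shrunken volume can be roughly rescaled, but a missing peak cannot.

Limited evidence from bovine muscle shows that Technovit can eliminate collagen's periodic peaks while the two myofilament peaks survive at about 1.4 times native q. This is unexplained, and follows neither from mechanical strength nor from responses to ethanol alone. In sheep it should be suspected.

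Choose the wet slices, and check their period against unprocessed tissue. If resin becomes necessary, first scan pieces taken just before and after embedding. Fit collagen only if summed meridional profiles show orders of a 64–67 nm repeat, and use the fifth and sixth.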